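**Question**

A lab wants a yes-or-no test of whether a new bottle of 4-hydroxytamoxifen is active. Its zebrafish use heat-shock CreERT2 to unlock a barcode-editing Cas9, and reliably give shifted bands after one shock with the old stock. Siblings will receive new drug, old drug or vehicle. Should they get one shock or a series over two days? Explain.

**Model answer**

Drug-independent editing could mimic activity, but the vehicle group would expose it. A subtler issue is that a short stimulus recruits only some cells, so any total that counts on all of them comes out low. One shock edits about a fifth of brain barcodes, whereas an early shock plus 16 pulses edits most. That matters when estimating how many cells experienced a signal.

Here, however, the question is whether editing occurs, and one shock already makes it visible. Cells will be missed, but they cannot remove the bands contributed by the others.

Use one shock, 35 minutes at 37°C at eight hours, followed by overnight drug at 10 µM. Amplify head barcodes on day three. Shifted bands with both stocks, and none with vehicle, mean that the new bottle is active.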